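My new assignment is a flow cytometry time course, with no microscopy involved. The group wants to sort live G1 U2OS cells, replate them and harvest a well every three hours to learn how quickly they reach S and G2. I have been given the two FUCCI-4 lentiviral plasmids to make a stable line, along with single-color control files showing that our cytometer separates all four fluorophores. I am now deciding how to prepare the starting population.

A cytometer will record a slow line just as faithfully as a microscope would. Gating on constant H1-Maroon1 is tempting, but stably delivering it by lentivirus can hold back U2OS proliferation. That rests on little evidence, yet I have no use for a condensation marker when Geminin, Cdt1 and SLBP cover my three phases.

So I'll check the map, drop the fusion out with EcoRI, religate the gel-purified backbone and sequence across the join before making virus. I'll add neomycin resistance to this vector and hygromycin resistance to the other, package them individually and select doubly transduced cells.

My starting gate matters too. The brightest Cdt1/SLBP cells are frequently quiescent or senescent, and they would linger in every harvest, looking like delayed G1. At least 48 hours after splitting, I'll instead take cells with little Geminin, modest Cdt1 and middling SLBP. A parallel stain will show me the Ki67-low, p21-high region to avoid.

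Finally, I'll test the phase assignments against DNA content and run growth curves beside untransduced U2OS.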